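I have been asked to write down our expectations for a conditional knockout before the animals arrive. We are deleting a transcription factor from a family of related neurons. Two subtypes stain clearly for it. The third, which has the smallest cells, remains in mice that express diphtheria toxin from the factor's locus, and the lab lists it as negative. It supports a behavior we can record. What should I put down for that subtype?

Survival doesn't justify writing "no change." A weakly active locus can make too little toxin to kill and still supply enough factor to shape a cell. I'll measure the transcript in identified cells by fluorescent in situ hybridization, subtracting background and checking against knockout tissue. If it is present, and size follows expression across subtypes, I'll predict that even these smallest cells shrink. Their behavior should persist but weaken, so I'll score how well it is performed. The precedent is narrow, and the magnitude will have to come from a pilot.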